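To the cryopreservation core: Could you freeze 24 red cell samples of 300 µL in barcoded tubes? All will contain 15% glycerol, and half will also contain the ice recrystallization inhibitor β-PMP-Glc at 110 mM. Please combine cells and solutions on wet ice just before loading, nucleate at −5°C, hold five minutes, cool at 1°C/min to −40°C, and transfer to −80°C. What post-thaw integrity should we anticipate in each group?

Thank you for the request. We can run that cooling program, but would like to discuss the minutes before it. Your method assumes that an agent aimed at ice has only to be present when ice forms. A small molecule's effect can also depend on how long and how warmly it has been with the cells, to the extent that one formulation either saves or destroys them.

As written, we would expect 30–40% integrity with glycerol alone and about 20% or less with the inhibitor. The cause of that extra injury is unresolved, but it follows cold or omitted incubation, and you could easily mistake it for a bad batch of compound.

We propose mixing at room temperature and holding each tube there for 10 minutes before cooling, with additions and loading staggered and controls treated identically. That should bring the inhibitor group to around 50%. We would not let the whole rack accumulate on the bench, since the benefit has declined by 30 minutes. Nor would we hedge with half the concentration, which can itself fall below glycerol alone.

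These expectations rest on limited evidence. If you can spare the cells, please let us first compare 0, 5, 10 and 30 minutes, warm and cold, with matching controls, and then freeze your 24 samples under the best condition.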